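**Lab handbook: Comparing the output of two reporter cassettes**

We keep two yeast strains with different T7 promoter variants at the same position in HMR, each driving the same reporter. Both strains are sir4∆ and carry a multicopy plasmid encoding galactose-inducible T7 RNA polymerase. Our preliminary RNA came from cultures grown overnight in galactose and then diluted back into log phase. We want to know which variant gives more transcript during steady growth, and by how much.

Continuous growth in galactose is suitable for this job. It misleads when the aim is to measure protection by silenced chromatin, which resists T7 polymerase initially and then leaks as exposure continues. That measurement calls for raffinose starters and early sampling after galactose addition. Here both strains lack Sir4, so HMR is already unsilenced and there is no Sir-dependent barrier to escape. Keep the existing culture conditions.

1. Start three independent cultures of each strain at 30°C in selective synthetic medium with 2% galactose. Separate starters reveal biological variation, and selection maintains the plasmid.
2. Grow an empty-vector version of each strain alongside them. Unsilenced HMR makes some RNA without T7 polymerase, and this should not be credited to either variant.
3. Next morning, dilute to about OD600 0.15 in the same medium and grow to 0.7. Matching the growth phase keeps physiological differences out of the comparison.
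4. Spin down two portions of each culture, snap-freeze them and store them at −80°C. One supplies RNA and the other protein. A single harvest is enough because the question concerns steady growth.
5. Extract total RNA, treat it with DNase and reverse-transcribe with random primers. T7 transcripts appear to be only partly polyadenylated, so oligo(dT) could miss many of them.
6. Run qPCR for the reporter and a stable control transcript. Include a dilution series to confirm the working range, and reactions without reverse transcriptase to detect leftover DNA.
7. Immunoblot the polymerase, since a strain with more enzyme could appear to have the better promoter.
8. Calculate reporter/control for every culture and subtract the matching empty-vector value. Divide the mean for one variant by the mean for the other.

Report this ratio, with its uncertainty across replicates, as relative transcript abundance during steady growth in galactose.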